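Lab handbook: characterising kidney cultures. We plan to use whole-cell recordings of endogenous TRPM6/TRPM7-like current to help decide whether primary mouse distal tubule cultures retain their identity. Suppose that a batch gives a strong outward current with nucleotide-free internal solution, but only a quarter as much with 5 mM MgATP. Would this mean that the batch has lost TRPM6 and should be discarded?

Keep the batch, and measure its MgATP response before drawing conclusions about TRPM6. Strong inhibition looks like loss of the subunit if your reference is the insensitive heteromer overexpressed in HEK 293 cells. Yet native current in mouse trophoblast stem cells is inhibited with TRPM6 present, at an IC50 near 3.2 mM versus 1.5 mM without it. Kidney cells may have different values, which the following steps check.

1. Calculate a starting estimate as 1 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM. Assuming complete block at saturation, this trophoblast curve leaves about 30% at 5 mM, so a quarter would be unremarkable.

2. Prepare 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA at pH 7.2, and calculate MgATP in WebMaxC. The curve belongs to this solution, and changing the chelator or holding free Mg2+ constant requires a fresh check.

3. Interleave a few cells at 0 and 5 mM MgATP, so that changes in the culture affect both groups alike.

4. Read outward current at +80 mV after 400 seconds, which allows dialysis and matches the reference conditions. Divide mean current density at 5 mM by that at zero.

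5. Compare the ratio with 30%. A close value supports using the estimate. About 10% resembles trophoblast cells lacking TRPM6, but does not prove its absence. If the ratio is far from 30% either way, titrate MgATP and fit a curve for these cultures.

6. Add a nucleotide-free control with free Mg2+ matched to the 5 mM solution. Free Mg2+ is itself an inhibitor, and this shows how much it does alone.

7. Assess TRPM6 expression directly, because the ratio cannot establish it. Decide the batch's fate from that result and your usual identity markers, and plan later cell numbers from recordings in the final solution.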